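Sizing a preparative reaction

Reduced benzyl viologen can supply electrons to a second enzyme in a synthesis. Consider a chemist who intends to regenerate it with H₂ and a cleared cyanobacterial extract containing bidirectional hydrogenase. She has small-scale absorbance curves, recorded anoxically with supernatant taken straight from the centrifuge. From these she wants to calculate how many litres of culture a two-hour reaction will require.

Scaling these curves could mislead her, because raw extract may stall within about half an hour despite oxygen exclusion. She should first pass it through an anoxic desalting column and then add fresh reduced glutathione to 2.5 mM. Together these steps can roughly double peak activity and extend turnover to hours. Some decline remains, so she should divide the required rate by the activity per litre of culture measured at 120–150 minutes. The benefit is unproven in coupled syntheses, so a pilot should compare raw, desalted, and desalted-plus-glutathione extract.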